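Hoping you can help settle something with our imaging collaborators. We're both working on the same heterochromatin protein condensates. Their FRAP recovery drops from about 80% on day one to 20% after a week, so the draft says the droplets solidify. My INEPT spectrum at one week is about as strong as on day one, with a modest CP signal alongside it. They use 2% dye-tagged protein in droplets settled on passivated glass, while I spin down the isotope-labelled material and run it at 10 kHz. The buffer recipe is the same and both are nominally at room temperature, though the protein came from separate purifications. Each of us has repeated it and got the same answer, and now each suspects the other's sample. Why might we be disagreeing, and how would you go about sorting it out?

My best bet is that you're both right. INEPT reports local motion on nanosecond timescales, while FRAP reports travel over micrometres. A protein anchored in a network by a few contacts can keep its disordered regions flexible, giving poor recovery, strong INEPT and modest CP.

Steady INEPT can also hide accumulating solid, such as a shell that blocks exchange, because the remaining liquid protein may tumble faster and give more signal per molecule. This may not hold for every condensate, so check it in yours.

The next possibility is that the samples age differently, because of glass versus pellet, spinning or temperature. After that come differences between preps, particularly nucleic acid carryover or clipping, and effects of the dye.

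I'd sort it out in this order:

1. Revisit the existing data. CP growing relative to a fully relaxed direct carbon spectrum would support network or solid formation, although sparse contacts may barely register. Narrower INEPT lines would suggest faster motion, provided a gel shows no clipping. Check that FRAP reaches a plateau and uses the same bleach geometry throughout.
2. Split one batch, which is the most decisive test. Add 2% tagged protein to your labelled material, age it in one tube, and take portions for both methods on days one and seven. If FRAP falls while INEPT persists, the preps aren't to blame.
3. Alongside that, age portions on glass and in a rotor, then run FRAP on both. If only one arrests, the environment matters. Check passivation, evaporation and actual rotor temperature, since 10 kHz can add several degrees or more.
4. If the shared batch stays fluid everywhere, compare the original preps by gel, intact mass and A260/A280, adding a nuclease or sizing step as needed. To check the dye, repeat with 0.2% tagged protein.
5. Test the material directly. See whether aged droplets still fuse, and whether they dissolve on dilution or in high salt. Fast recovery of a small interior spot with poor whole-droplet recovery would suggest a shell. If you have gradients, diffusion NMR can show whether the INEPT-visible chains are anchored.

If both results hold and the interior is arrested too, replace "solidify" with "form a dynamically arrested network that retains local flexibility". Claiming a solid would need mechanical evidence, such as microrheology.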